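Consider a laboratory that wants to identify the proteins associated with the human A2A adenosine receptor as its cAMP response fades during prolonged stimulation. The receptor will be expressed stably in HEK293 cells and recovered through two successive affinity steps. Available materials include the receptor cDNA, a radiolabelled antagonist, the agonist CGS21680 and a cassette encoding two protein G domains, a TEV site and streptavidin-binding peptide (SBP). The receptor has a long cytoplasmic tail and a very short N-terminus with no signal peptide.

The most consequential decision is which end receives the cassette. The tail looks accommodating, but it shares the cytoplasmic face with G proteins and regulators. Attaching this cassette there makes agonist roughly twenty times less potent at raising cAMP, an effect attributed by inference to impaired Gs coupling. Antagonist affinity gives no warning. The unpromising N-terminus, by contrast, accepts the cassette with binding and cAMP responses preserved.

1. **Build the fusion.** Join the promoter, Kozak sequence and start codon, both protein G domains, TEV site, SBP and full-length receptor, retaining its native stop codon. Cleavage will then leave SBP on the receptor.
2. **Match expression.** Establish about three stable clones, together with untagged controls. Determine Kd and Bmax by antagonist saturation binding. Compare lines of similar Bmax, because a receptor reserve can disguise faulty coupling.
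3. **Test potency.** Obtain complete CGS21680 concentration-response curves for cAMP, since even an impaired receptor may respond fully to a saturating dose. Calculate EC50(tagged)/EC50(untagged). An acceptable line has a ratio near one, judged against clone-to-clone variation, and a comparable maximum.
4. **Purify.** Extract membranes with 0.1–0.5% dodecyl maltoside, using four to eight times as much detergent as protein by mass. Clarify and dilute to 0.1–0.2%. Bind to IgG, cleave with TEV, recapture on streptavidin and elute with biotin. Carry untransfected cells through the same procedure to identify background.
5. **Assess surface delivery.** Measure how much receptor reaches the plasma membrane. Eluates also contain immature, chaperone-bound receptor from the endoplasmic reticulum, so some partners will not belong to the agonist-responsive pool.

Support for this design is limited to human A2A in HEK293 cells. Confirm it for orthologues, and compare both placements for an untested receptor. Other C-terminal tags may be harmless, while cleaved or ligand-binding N-termini require another design. Phosphorylation, ubiquitination and internalisation each need their own validation, even when cAMP responses are normal.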